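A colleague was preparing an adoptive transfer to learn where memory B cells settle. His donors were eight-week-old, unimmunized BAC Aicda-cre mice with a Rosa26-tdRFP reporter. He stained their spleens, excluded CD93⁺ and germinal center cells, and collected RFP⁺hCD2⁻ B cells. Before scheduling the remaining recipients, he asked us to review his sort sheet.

This graft may chiefly reveal where naive cells settle. Cre activity during development can account for most labeling in such donors, and those cells stay red after losing CD93. He should divide the labeled fraction of transitional T2 cells by that of mature non-germinal-center cells. With stable labeling and equal survival, this approximates the developmental share. Experience differs among labs, so his own donors need checking. He should then transfer only labeled cells with additional memory evidence, such as an IgM⁻IgD⁻IgG⁺ phenotype, pooling donors and accepting that some real memory is discarded.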